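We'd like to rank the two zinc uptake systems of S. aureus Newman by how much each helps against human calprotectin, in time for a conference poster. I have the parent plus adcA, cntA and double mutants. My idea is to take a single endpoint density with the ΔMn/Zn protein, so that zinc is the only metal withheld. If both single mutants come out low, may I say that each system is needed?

That quick plate would have you announcing an AdcA requirement that native calprotectin doesn't produce in the same assay. Newman Cnt mutants are impaired with either protein, but the adcA mutant shows its defect with ΔMn/Zn and none detectable with wild-type.

Titrate wild-type protein against all four strains, normalize to each strain's untreated density, and compare with the parent. The double mutant will reveal AdcA's backup contribution. Show ΔMn/Zn in its own box as a distinct metal condition, and rank the importers from the wild-type titration.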